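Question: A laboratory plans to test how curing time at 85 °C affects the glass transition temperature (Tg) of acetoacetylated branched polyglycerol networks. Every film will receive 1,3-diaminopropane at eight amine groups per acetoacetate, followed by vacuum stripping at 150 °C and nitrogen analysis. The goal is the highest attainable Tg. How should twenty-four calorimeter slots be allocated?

Model answer: The design varies duration while fixing the driving force at an extreme. Output often passes through a maximum as drive increases, because competing processes gain ground, so a time course may explore only poor conditions. A magnetic freezer mill can grind root more coarsely at top speed, probably because the impactor cannot finish its stroke, and longer grinding does not rescue it.

Feed ratio is the equivalent of speed here. Spending every slot at eight would risk reporting a depressed Tg as the material's limit.

The direction is known for this particular diamine. Tg is greatest near 1.2 amines per acetoacetate and is declining by about 2.4, whereas longer diamines reach a plateau. Excess probably leaves one-ended molecules that close onto their enamines as six-membered aminals. These outlast stripping and contribute nitrogen but no crosslinks.

Use twelve slots for duplicate films at 1.0, 1.2, 1.5, 2.0 and 2.5, plus a long-diamine control. Confirm the best feed by swelling, since nitrogen can look stoichiometric regardless. Spend the other twelve on four curing times in triplicate at that feed.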